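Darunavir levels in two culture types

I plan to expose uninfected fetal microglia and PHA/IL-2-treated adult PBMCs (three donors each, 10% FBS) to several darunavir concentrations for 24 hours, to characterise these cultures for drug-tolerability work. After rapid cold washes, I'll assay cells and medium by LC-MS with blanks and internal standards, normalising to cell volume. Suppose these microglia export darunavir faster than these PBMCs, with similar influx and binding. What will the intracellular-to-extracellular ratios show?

By 24 hours I'd expect darunavir to be near steady state, so with similar influx and binding, faster export means less drug inside. Normalising to cell volume handles the size difference, and measuring the medium handles depletion. Serum binding should largely cancel because both cultures contain 10% FBS.

I wonder about activation, since PHA/IL-2 can change transporter expression. However, these stimulated PBMCs are the very cultures being characterised, and the assumed export difference already includes their state. That would matter only if I extrapolated to resting or infected cells.

Loss during washing wouldn't necessarily cancel, because the faster exporter could lose more. Rapid cold washes largely suppress transport, though, and any residual export would slightly widen the gap. Reversing it would take substantially greater passive leakage from the PBMCs, which seems unlikely with brief, matched handling.

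I therefore expect lower intracellular-to-extracellular ratios in the microglia than in the PBMCs. The gap may narrow at high concentrations if export saturates, and binding means neither ratio has to be below one. For the tolerability work, the same medium concentration will give these microglia less intracellular exposure.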